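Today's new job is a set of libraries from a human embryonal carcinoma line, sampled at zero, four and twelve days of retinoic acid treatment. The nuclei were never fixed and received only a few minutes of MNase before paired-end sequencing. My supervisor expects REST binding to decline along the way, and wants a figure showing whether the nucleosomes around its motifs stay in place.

Day zero worries me most. Bound REST sites may shed 122–137 bp pieces, some of which a routine mononucleosome filter would accept. Their later disappearance would look like nucleosome eviction.

The figure therefore needs two rows, with 122–137 bp for the centre and 162–188 bp for the linker-bearing neighbours. I will give up 138–161 bp, canonical cores included. Not every lab sees the same particle, so a day-zero plot of fragment size against motif offset must confirm that my longer window clears the central cloud.

After checking that the digests match, I will fix the windows for all three days, bin midpoints at 10 bp, smooth over three bins and scale each curve by its mean. Site clusters defined on day-zero central signal will carry through the series.

What if the arrays hold while the centre fades? Arrays cannot tell me whether REST remains, so I will request REST ChIP for each day. Naming the central particle also takes H3 ChIP from light and stronger digests, in case it is a fragile nucleosome.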